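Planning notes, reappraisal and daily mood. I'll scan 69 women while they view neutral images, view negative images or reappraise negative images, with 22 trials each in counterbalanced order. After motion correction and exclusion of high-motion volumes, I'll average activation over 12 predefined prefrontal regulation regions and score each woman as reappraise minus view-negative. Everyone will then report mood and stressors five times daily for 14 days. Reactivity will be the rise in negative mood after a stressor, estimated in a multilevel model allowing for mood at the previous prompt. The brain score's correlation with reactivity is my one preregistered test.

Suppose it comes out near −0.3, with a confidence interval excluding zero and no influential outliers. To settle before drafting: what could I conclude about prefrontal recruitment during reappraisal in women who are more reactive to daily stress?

Let's write the score on the board: reappraise minus view-negative. A negative correlation says that this gap is smaller in more reactive women, and we can shrink it from either end. They might recruit prefrontal cortex less when reappraising, or recruit it more when simply looking at something upsetting.

How seriously should we take the second route? These regions also serve attention, appraisal and spontaneous regulation, and women who react strongly to daily stress could well engage them more without being asked. Let's put in made-up numbers, relative to neutral. A less reactive woman scores 1 while viewing and 3 while reappraising, giving a gap of 2. A more reactive woman scores 2 and 3, giving a gap of 1. Their reappraisal activity is identical. We need only a modest association with viewing to produce −0.3, so this could account for the whole result. Counterbalancing, motion correction and preregistration don't separate the two routes.

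Fortunately, we have neutral trials. We can compute view-negative minus neutral and reappraise minus neutral in the same regions, then relate each to reactivity. Reduced recruitment predicts a negative slope for reappraisal with a flat one for viewing. Greater engagement during viewing predicts a positive slope for viewing with a flat one for reappraisal. Neutral is itself an imperfect baseline, and with 69 women a mixture may be hard to resolve, so we should compare slopes and intervals in the same units.

From the planned test, we can conclude that more reactive women show a smaller increase in prefrontal activation from viewing to instructed reappraisal. We can't yet say that they recruit these regions less during reappraisal, or regulate less well. Let's add the two neutral contrasts to the preregistration as secondary analyses and let them determine the wording.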